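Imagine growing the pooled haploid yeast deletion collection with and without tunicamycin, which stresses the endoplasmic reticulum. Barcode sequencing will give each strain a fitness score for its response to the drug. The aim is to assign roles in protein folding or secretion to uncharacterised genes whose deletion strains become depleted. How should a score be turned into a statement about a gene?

Each barcode tracks one strain lineage, including everything in its genome. That distinction matters for yeast H3/H4 mutants, some of which lose sensitivities or grow worse when library alleles are carried on plasmids in a new host. Neither version has been shown to be the better guide. For deletions, this is grounds for a check.

In a simple additive model, write the score relative to wild type as

D = A + S + e,

where A is the deletion's effect, S covers other strain differences, and e is noise.

Replication shrinks e but leaves S. Testing another version of the mutant gives A + S′ + e′, so disagreement cannot reveal which score lies nearer A.

To isolate A, integrate the deletion afresh in a verified haploid and compare it with a matched wild type, cancelling their shared background. Use several independent, confirmed transformants to expose changes introduced during construction. Finally, cross them: unlinked contributions assort independently, while A stays with the marker.

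Pursue a functional assignment for those genes whose tunicamycin response recurs and cosegregates with the new deletion.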